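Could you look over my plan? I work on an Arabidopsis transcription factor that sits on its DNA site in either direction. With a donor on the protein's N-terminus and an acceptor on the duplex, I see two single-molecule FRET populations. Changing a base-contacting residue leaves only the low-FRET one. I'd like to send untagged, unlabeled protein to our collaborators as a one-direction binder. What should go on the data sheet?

For now, write that its orientation ratio is unresolved. You tested the substitution and dyes together. Even a terminal dye can clash in just one direction, so a mild substitution may look decisive while labeled wild type keeps both populations. Your collaborators could receive protein that mostly binds the way you meant to prevent.

1. Establish a readout of direction that needs no dyes. Pulling through site-specific tethers may work, but first confirm that the two directions give distinguishable traces in your complex.
2. Run the mutant complex through that assay with and without its dyes. This comparison matters most, since labeling may affect mutant and wild type differently.
3. Add both forms of wild type. If FRET already undercounts the high-FRET direction, expect it to flatter mutations against that direction.
4. Convert each fraction f to odds, f/(1−f). The labeled-to-unlabeled odds ratio measures the dyes' contribution, and the unlabeled mutant-to-wild-type ratio measures the substitution's.

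Put the unlabeled mutant's fraction on the sheet with the assay conditions. Include contact time, because brief encounters may reflect association rates rather than equilibrium.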